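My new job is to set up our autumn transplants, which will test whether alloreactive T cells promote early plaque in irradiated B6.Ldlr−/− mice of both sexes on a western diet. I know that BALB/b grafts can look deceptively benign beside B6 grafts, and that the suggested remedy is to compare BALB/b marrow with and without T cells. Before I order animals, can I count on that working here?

It is the best opening design, but I can't promise a clear result, since outcomes aren't uniform across labs. Adding BALB/b T cells enlarges early plaques in both sexes, even though BALB/b grafts can fall below B6 grafts from another run. Holding the donor constant removes that between-donor gap from my comparison. I still need the B6 pair, where T cells have no detectable effect, to check that harm depends on mismatch. I will order enough mice for both donors, with and without T cells, and verify the pattern in one autumn cohort.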